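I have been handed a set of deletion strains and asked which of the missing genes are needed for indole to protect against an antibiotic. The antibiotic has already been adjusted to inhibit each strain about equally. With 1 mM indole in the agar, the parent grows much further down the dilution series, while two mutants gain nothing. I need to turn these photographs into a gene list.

I can't list those two yet. A mutation can move the protective indole dose up or down, and matching the antibiotic doesn't address that. For each strain, I'll spot dilutions on 0, 0.1, 0.25, 0.5 and 1 mM indole, with and without its antibiotic dose, boxing each concentration separately because the vapour protects. If nothing helps, I'll add 0.05 mM, 2 mM if tolerated, and neighbouring antibiotic doses. Reproducible protection anywhere takes a gene off my list. It stays only if the curve is flat across tolerated doses and complementation restores protection.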